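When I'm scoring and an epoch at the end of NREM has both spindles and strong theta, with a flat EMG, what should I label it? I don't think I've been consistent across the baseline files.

Label it NREM and add a transition flag, unless your lab already has a different written convention. Spindles with strong theta and low muscle tone are typical of intermediate sleep, or pre-REM, a normal state in rodents that usually lasts seconds to a few tens of seconds. Labs assign it differently, so what matters most is using one rule throughout.

I'd use these:

- Keep scoring NREM while clear spindles or slow waves persist. A flat EMG doesn't settle it, because tone can already be very low in late NREM.
- Start REM at the first epoch with regular theta, low delta and atonia, once the spindles have gone.
- If the switch happens within an epoch, choose the state that fills more than half, and give ties to the preceding state.
- If the mixed stretch ends in waking or returns to NREM without clean theta, leave it as NREM.

If you have both frontal and parietal channels, look for spindles frontally and theta parietally. The drop in frontal amplitude is often the clearest marker of REM onset, especially with 30 to 60 seconds on screen and the gain held constant. A separate intermediate category is worth the effort mainly if you're studying REM entry, and the flags will let you create one later.

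You needn't rescore the baselines from scratch. Save the originals, jump to each REM onset and review the minute on either side, ideally with the file identities hidden. Check very short REM bouts too, as some will be failed transitions. Expect REM bout counts and durations to change more than total sleep, and apply the same rule to any treatment files.

To check yourself, rescore about 50 transitions blind a few days later, aiming for onsets within one epoch of each other. Keep screenshots of a few borderline cases beside the written rule, which makes it much easier to avoid drifting again.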